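A low arena lid is meant to keep fruit flies from overlapping on video. Yet two millimetres of headroom instead of three alters their routes and social contacts, although they still walk freely. Female movement is affected more, probably because females are larger.

A flask simulation is meant to predict how shaken liquid moves. A barely visible kink between the modelled base and wall can depress the crest by many times the wall's offset, probably by disturbing the flow. Both cases show that nearly identical enclosures need not give nearly identical motion.

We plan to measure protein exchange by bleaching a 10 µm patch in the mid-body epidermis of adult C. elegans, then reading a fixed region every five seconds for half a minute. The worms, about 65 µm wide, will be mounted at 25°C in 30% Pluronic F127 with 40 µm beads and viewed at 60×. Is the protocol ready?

The match is one of pattern, not mechanism.

| Case | Overlooked geometry | Consequence |
|---|---|---|
| Flies | Lid height | Altered walking |
| Flask | Wall junction | Low crest |
| Worms | Gap set by beads | Continued crawling |

At this gap, adults can move about 24 µm between readings, more than twice the patch width. Unbleached tissue would enter the region and be read as rapid exchange.

Unlike the flies, these animals need tighter confinement, since friction against glass must supplement the gel. Movement falls to about 1–2 µm per five seconds when adults are pressed to half their diameter or slightly less. Revise the protocol before running it:

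- Use 30 µm beads, for a compression of 1 − 30/65, or 0.54.
- Mount from cold within two minutes, seating the coverslip on one bead layer.
- Finish within ten minutes, which adults tolerate well.
- Film several worms first, because reports from other labs are mixed, and register away the few microns of internal motion that remain.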